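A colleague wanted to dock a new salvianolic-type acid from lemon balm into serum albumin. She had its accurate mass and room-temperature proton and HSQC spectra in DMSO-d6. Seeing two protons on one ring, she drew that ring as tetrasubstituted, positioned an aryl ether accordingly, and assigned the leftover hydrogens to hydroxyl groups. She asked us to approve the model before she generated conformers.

The docking should wait, because she may have drawn the wrong isomer. In DMSO-d6, these acids can lose aromatic and oxymethine signals to broadening, even in HSQC, while other peaks stay sharp. Her count is therefore a minimum. She should add a few microlitres of D2O to the tube, reacquire, and count any emerging peaks. If signals remain missing, she should record HSQC and HMBC near 328 K. Ring substitution and the ether position can be decided once C–H and independently supported exchangeable protons add up to the formula.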